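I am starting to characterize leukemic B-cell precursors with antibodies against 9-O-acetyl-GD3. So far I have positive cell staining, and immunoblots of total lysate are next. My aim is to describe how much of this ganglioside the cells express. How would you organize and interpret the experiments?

Plan to examine proteins and lipids separately, because staining cannot be credited to the ganglioside alone. These antibodies bind carbohydrate, and 9-O-acetyl sialic acid on proteins can remain detectable after SDS-PAGE and transfer. With D1.1 or M-T6004, pre-B ALL lysates give many bands, including one at roughly 100 kDa assigned to sialylated nucleolin and another at roughly 75 kDa. The evidence comes mostly from one line, so check your own pattern.

Run anti-nucleolin beside the glycan antibody. Enrich O-acetylated proteins on Cancer antennarius lectin in 50 mM calcium chloride, eluting with 200 mM citrate, and see whether sialidase shifts the captured nucleolin to about 75 kDa. Confirm identity by blotting immunoprecipitated nucleolin with the glycan antibody. Since some bands may lack O-acetylation, compare antibody binding after active 9-O-acetylesterase, inactive enzyme and buffer to learn which depend on it.

For the amount of ganglioside, use mass spectrometry or thin-layer immuno-overlay on a lipid extract. Omit alkaline steps, which remove the O-acetyl group.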